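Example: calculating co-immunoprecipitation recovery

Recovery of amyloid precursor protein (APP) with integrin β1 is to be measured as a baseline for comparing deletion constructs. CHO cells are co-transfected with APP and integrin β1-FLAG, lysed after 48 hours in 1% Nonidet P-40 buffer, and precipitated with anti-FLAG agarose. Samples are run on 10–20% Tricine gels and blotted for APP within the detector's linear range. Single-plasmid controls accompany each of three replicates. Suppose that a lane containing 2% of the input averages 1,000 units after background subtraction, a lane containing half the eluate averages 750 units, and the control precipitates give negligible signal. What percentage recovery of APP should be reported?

Each signal must first be scaled to its whole sample. The input contains 1,000/0.02 = 50,000 units, and the eluate contains 750/0.5 = 1,500 units.

The materials could distort this ratio if APP stuck to the agarose or bound the anti-FLAG antibody, but the negligible signal from the APP-only precipitate excludes a meaningful contribution. Any antibody chains released during elution run near 50 and 25 kDa, well below full-length APP at roughly 100–130 kDa. Nonidet P-40 and washing may dissociate some complexes, but that loss is part of the recovery being measured and applies under the same conditions to the deletion constructs.

Overexpression in CHO cells could also promote an association that is weaker or absent in neurons. That would matter for a claim about endogenous binding, but it does not alter a baseline for constructs compared in the same system at similar expression and bait capture.

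The recovery to report is therefore 1,500/50,000 × 100 = 3% of input APP, co-precipitated with integrin β1-FLAG under these conditions.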